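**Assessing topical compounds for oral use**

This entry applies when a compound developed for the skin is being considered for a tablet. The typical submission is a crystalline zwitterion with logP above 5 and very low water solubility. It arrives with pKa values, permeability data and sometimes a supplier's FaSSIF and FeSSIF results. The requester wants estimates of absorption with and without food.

1. Prepare taurocholate/phosphatidylcholine at 3/0.75 mM (fasted) and 15/3.75 mM (fed), each with and without oleic acid/cholesterol at 0.53/0.027 and 6.5/0.72 mg/mL respectively. This comparison matters most, because omitting fatty acid can roughly double fasted solubility and conceal part of the food effect.
2. Evaporate the combined ethanolic stocks so that solvent cannot raise solubility. Redisperse in phosphate buffer, or acetate for pH 5.
3. Assay fasted media at pH 6.5 and fed media at pH 5, 6.5 and 7, recording final pH. Allow for fivefold changes either way, because added lipid may suppress solubility at one pH and increase it at another.
4. Fit neutral and ionized micelle:water coefficients to fasted pH 6.5 and fed pH 5, keeping standard and supplemented pairs apart. The usual equation cannot distinguish their compositions.
5. Inspect the fasted residual and the unused pH values to locate failures of the fit.
6. Report fasted and fed simulations from both sets, marking the supplemented set as provisionally preferred, because the supporting evidence covers only one compound.
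7. Verify against fasted clinical exposure when available. Permeability-limited fed exposure can match even with wrong coefficients.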